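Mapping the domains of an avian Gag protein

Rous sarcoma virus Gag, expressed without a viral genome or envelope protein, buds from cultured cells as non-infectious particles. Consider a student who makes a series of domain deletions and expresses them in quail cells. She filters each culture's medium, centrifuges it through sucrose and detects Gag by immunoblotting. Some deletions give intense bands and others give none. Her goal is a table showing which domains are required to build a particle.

A table drawn straight from these bands could list a required domain as dispensable. Gag that forms no recognizable particles can still pellet in amounts visible by Coomassie staining, probably because aggregates are shed with membrane. Establishing that particles exist takes electron microscopy.

1. Express the deletions beside the undeleted parent and empty vector in the same quail cells. Findings from other expression systems may not carry over.

2. Detect Gag in pellets and lysates by one method. Compute 100 × (deletion pellet/lysate) / (parent pellet/lysate), and label the column "release of pelletable Gag."

3. Fix the producing cells at harvest, about 48 hours after transfection, and examine thin sections. This is the decisive step, and it must include deletions with normal bands. Survey the plasma membrane, cytoplasm and extracellular space across independent transfections. The parent should show dense spherical shells on the order of 100 nm wide.

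4. Classify each deletion from both observations. A band accompanied by round buds and free particles supports assembly. A band accompanied only by wide, dense membrane patches suggests faulty assembly. Little or no band suggests a scission defect if particles remain tethered, or a targeting defect if they lie inside the cell. Expression with neither a band nor structures suggests an early assembly failure.

5. Where blot and sections conflict, image the pellet for rare or irregular particles. Neither protease resistance nor dependence on membrane binding resolves the conflict, since vesicles loaded with Gag could show both.

Enter "undetermined" for any released mutant that was not imaged. Where only aberrant structures appear, record the domain as required under the tested conditions. This does not prove that it makes assembly contacts, because deletions can disrupt folding.

Evidence for the misleading band is qualitative and limited to one HIV-1 Gag deletion in one cell line, so the student's own images must decide her case. Once constructs are shown to form particles, pelleting remains useful for comparing their yields.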